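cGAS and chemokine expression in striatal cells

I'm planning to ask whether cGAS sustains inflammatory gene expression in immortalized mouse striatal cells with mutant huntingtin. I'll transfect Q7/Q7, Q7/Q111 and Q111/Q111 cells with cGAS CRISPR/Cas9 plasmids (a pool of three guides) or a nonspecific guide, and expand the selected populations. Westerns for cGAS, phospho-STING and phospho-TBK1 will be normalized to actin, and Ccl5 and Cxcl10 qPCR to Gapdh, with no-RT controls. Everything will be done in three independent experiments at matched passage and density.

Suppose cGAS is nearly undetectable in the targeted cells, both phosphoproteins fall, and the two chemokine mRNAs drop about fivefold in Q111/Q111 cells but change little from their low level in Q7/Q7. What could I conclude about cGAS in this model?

The obvious reading is that cGAS sustains the elevated chemokine expression in Q111/Q111 cells. The protein is gone, the two downstream signaling steps fall with it, and so do two well-known transcriptional targets of that pathway. Little change in Q7/Q7 is what you would expect if those cells have little cGAS-driven expression to lose.

What could undo this is an effect of making the lines, such as off-target editing or selection of unusual cells. The nonspecific-guide cells go through the same transfection, Cas9 exposure, selection and expansion, so those stresses are shared. Using populations also makes the quirks of any single clone unlikely to dominate. Off-target cuts would be specific to the cGAS guides, but to explain a fivefold drop they would have to disable a relevant gene in most cells and happen to lower STING and TBK1 phosphorylation too. That would be a considerable coincidence when the enzyme that directly activates STING is demonstrably missing. Re-expressing guide-resistant cGAS would provide formal confirmation, though there is little reason to expect a different answer.

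The straightforward reading holds. You could conclude that cGAS is needed for much of the STING and TBK1 phosphorylation, and for roughly 80% of the Ccl5 and Cxcl10 mRNA, in these Q111/Q111 cells, consistent with ongoing cGAS-STING signaling maintaining their inflammatory gene expression.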